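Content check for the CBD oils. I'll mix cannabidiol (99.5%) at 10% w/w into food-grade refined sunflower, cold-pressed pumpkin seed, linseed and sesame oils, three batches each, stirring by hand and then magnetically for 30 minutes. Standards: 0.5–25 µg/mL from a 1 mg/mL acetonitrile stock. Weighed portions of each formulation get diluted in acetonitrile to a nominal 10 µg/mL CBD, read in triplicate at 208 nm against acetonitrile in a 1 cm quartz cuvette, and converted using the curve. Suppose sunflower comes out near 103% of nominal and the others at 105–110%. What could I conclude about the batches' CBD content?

At 208 nm, unsaturated triglycerides absorb as well as CBD, and an acetonitrile blank subtracts none of that. Each 10 µg/mL of CBD brings about 90 µg/mL of oil into the cuvette, assuming it all dissolves. Is that enough to matter?

The CBD is about 32 µM and should give an absorbance of very roughly 1, so my excesses of 3–10% amount to only about 0.03–0.1 absorbance units. The oil is about 0.1 mM triglyceride, which would need a molar absorptivity of just 300–1,000 L/mol/cm to supply all of that. Molecules carrying four to six double bonds can readily reach that at this wavelength, and could exceed it. Sesame lignans, other phenolics and oxidation products would add more. The error pushes upward, varies between oils and is absent from the standards. Triplicate readings and three batches would simply reproduce it.

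I therefore couldn't conclude that the batches contain more CBD than nominal, or that the other oils hold more than sunflower. With careful weighing, a whole batch can't contain 10% more CBD than I put in, although an unevenly mixed portion could. Nor could I say the batches are on target, because a background of unknown size could hide a shortfall, even in the sunflower oil. Close agreement among batches of one oil would support consistent preparation, but that is all.

To get the content, I'll dilute each CBD-free oil from the same lot to 90 µg/mL in the same way and subtract its absorbance. I'll also spike those blanks with known CBD to check recovery, and confirm that the curve is linear, since the top standards will absorb strongly. If the background is large or variable, I'll use HPLC to separate CBD from the oil. Until then, these figures go down as apparent CBD, uncorrected for oil.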